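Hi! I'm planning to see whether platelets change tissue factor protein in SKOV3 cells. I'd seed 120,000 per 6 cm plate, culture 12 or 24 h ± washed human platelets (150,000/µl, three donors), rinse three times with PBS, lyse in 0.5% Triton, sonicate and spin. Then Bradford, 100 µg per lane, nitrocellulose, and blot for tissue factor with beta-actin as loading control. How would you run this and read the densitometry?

Bradford and beta-actin both count whatever is left on the plate, and platelets are rich in actin and stick to tumour cells and plastic through PBS rinses. So it's worth estimating how much they could add.

In 4 ml you'd have 600 million platelets, or roughly 1 mg of protein at about 2 pg each. Your SKOV3 cells will supply perhaps 40–80 µg. Retaining just 1% of the platelets adds around 10 µg, and 5% rivals the cancer cells themselves. Only treated lanes get this extra protein, so tissue factor/actin would be pushed down. Unchanged expression could look like a fall, and a real rise could be hidden. Total-protein staining has the same problem.

I'd load equal cancer cell equivalents, using nuclear counts from parallel plates, and normalize to something platelets lack, such as lamin B1 or histone H3. Use SDS lysis so that these are fully extracted. Probe for CD41 to gauge carryover, and include platelet-only lysate from each donor to see whether it contributes any tissue factor signal. One plate probably won't yield 100 µg, so aim for the equivalent of 20–30 µg of SKOV3 protein, or pool plates.

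For densitometry, stay in the linear range and express tissue factor/nuclear marker relative to the time-matched control for each donor. A consistent rise, beyond anything the platelets themselves supply, means more tissue factor per cancer cell.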